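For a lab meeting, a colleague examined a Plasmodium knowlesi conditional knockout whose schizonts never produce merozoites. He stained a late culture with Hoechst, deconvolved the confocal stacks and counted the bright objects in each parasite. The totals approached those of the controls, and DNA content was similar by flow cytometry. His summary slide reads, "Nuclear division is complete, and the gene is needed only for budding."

The slide goes beyond the data. Before segmentation, separated chromosome sets may occupy one undivided nucleus, and deconvolution cannot reveal an unstained envelope. He should label his counts "Hoechst foci" and separately count nuclear bodies on Giemsa smears from the same time point. Using identical bins, he should compare knockout with control within each stain. Many foci but few Giemsa nuclei would be consistent with a failed final division. That reading has limited support, and Giemsa can merge close nuclei, so he should show both counts and image the envelope before deciding.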